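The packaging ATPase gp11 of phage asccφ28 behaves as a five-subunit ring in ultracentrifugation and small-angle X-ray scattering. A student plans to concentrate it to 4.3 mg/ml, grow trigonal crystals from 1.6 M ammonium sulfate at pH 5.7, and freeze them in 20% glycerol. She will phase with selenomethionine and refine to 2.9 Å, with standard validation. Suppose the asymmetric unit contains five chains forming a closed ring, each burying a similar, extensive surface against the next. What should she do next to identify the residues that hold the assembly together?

A crystal contains both biological interfaces and packing contacts. Biological interfaces are usually extensive and recur between equivalent subunits, whereas packing contacts tend to be smaller and irregular. Here, five similar, extensive interfaces close a ring with the same subunit number found by two solution methods, so she can treat it as the real assembly.

She should analyse all five interfaces with a program such as PISA, listing each residue's buried area, hydrophobic contacts, salt bridges and hydrogen bonds. The best candidates recur around the ring, are conserved in homologues and have clear side-chain density, which matters because individual hydrogen bonds are tentative at 2.9 Å.

She should then substitute the leading candidates with alanine or reverse their charge, including an exposed residue away from the interface as a control. Ultracentrifugation or SEC-MALS at matched concentrations will measure assembly, and circular dichroism will check folding. ATPase assays are useful additions, although interface residues can also contribute directly to catalysis. Substitutions that leave the protein folded but dissociate the pentamer identify the residues holding it together.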